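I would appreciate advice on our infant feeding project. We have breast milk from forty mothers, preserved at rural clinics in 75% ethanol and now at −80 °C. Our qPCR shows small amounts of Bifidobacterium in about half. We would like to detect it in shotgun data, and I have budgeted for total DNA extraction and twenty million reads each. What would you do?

I would remove host DNA first, or nearly all your reads will be human. Selective lysis can still work after ethanol preservation.

Spin down 4 mL at 16,000 × g, remove the supernatant completely, and take the pellet up in 200 µL of PBS. Run HostZERO, finishing depletion before bead beating.

Ethanol tolerance is not established for Bifidobacterium, so try a few samples both ways, with unspiked controls and controls spiked before preservation. Commit if its reads per million climb clearly beyond background. Include kit blanks to expose reagent DNA posing as enrichment.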